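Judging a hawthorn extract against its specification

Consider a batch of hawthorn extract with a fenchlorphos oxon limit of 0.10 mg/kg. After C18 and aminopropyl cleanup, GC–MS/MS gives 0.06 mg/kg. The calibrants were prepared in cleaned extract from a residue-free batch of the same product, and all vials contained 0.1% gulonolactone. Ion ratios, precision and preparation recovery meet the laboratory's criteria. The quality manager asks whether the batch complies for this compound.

A reported concentration comes from comparing the sample's peak with those of the calibrants, so both must respond alike. When the calibrants are in solvent, fenchlorphos oxon and paraoxon-methyl in herbal extracts can read about half their true level, possibly because gulonolactone and matrix together suppress them.

Here the calibrants contain the same hawthorn matrix and protectant as the sample. Any such suppression affects both and is already compensated, so doubling the reading would correct it twice. Report 0.06 mg/kg and pass the batch for this compound.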